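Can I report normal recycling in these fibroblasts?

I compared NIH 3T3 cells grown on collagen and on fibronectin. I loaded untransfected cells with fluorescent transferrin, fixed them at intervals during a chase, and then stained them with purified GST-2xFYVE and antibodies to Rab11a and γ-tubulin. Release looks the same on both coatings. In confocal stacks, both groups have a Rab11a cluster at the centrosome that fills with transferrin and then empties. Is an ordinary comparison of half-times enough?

Yes, go ahead with the half-times. The time to worry about 2xFYVE is when living cells express it. It can then tie up PI3P, much as though Vps34 were inhibited, and disperse the pericentriolar Rab11a compartment without slowing transferrin release. Even weakly expressing cells can be affected.

Your cells first met the protein after fixation, when all trafficking had stopped. It cannot have changed the route that transferrin took, and your stacks show cargo in the expected compartment.

Subtract background from the integrated transferrin signal of each cell, average the cells at each time point, and divide by the mean at the start of the chase. Fit each independent experiment separately. If a single exponential describes the data, use F(t) = P + (1 − P)exp(−kt), where P is the plateau, and take ln(2)/k as the half-time.

Report the difference between coatings with a confidence interval, counting experiments as replicates. If that interval excludes any difference you would care about, you can say that recycling is comparable on the two surfaces.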